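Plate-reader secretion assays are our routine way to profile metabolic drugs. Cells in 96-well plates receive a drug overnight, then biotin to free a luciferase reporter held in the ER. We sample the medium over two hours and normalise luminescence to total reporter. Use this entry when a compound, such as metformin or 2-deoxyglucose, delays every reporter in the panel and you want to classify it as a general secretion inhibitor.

1. Leave the compound unclassified for now. Every well depends on biotin entry and unhooking, so slower release could delay the entire panel.

2. Retest with luciferase fused to aggregating mutant FKBP. Add 50 µM synthetic FKBP ligand in each well's treatment medium, which bypasses biotin.

3. Measure fractional secretion of an endogenous protein by pulse-chase, because this involves no release step.

4. Compare drug with vehicle in each assay after short and overnight exposure, since cells may recover.

5. Assign general inhibition only when all three slow. Otherwise, name the affected cargoes and assays.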